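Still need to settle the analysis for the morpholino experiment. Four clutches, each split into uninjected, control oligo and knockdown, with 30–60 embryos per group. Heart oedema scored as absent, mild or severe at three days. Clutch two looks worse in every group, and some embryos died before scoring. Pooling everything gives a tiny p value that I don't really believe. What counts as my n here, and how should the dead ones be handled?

Your n is four clutches. Siblings share genetics, egg quality and an injection session, so pooling treats them as more independent than they are and exaggerates the evidence. Splitting each clutch three ways was the right design, because you can make the comparison within clutches.

For each clutch and group, calculate the proportion of scored embryos with any oedema. Take knockdown minus control oligo as the main comparison, and report the four differences with their mean, 95% confidence interval and a paired t test. The uninjected group shows what injection itself does. Plot each clutch as connected points, with stacked bars for severity. Avoid a Wilcoxon test, which cannot reach a two-sided p below 0.125 with four pairs. An ordinal mixed model would use all three grades, but it needs to let the treatment effect vary by clutch, and four clutches estimate that poorly.

Keep clutch two. Pairing allows for its worse baseline, and you should drop it only if it fails a quality criterion you would apply to any clutch. You can show the result without it as a secondary check.

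Treat death as a separate outcome, since you can't know how those embryos would have scored. Report the starting, dead and scored numbers for every group, and describe the main result as oedema among survivors. Then repeat the analysis with dead or affected as the outcome, out of all starting embryos. If the two agree, the deaths aren't driving your conclusion. Unfertilised eggs and immediate injection casualties can be excluded under one rule for all groups, if you recorded them. Excess deaths in the knockdown need reporting, as they may indicate toxicity.

A sizeable effect in all four clutches is persuasive even with a modest p value. If it's inconsistent, plan a fixed number of further clutches, scored blind. Heart oedema is also a common nonspecific morpholino effect, so attributing it to your gene needs a rescue or mutant comparison.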